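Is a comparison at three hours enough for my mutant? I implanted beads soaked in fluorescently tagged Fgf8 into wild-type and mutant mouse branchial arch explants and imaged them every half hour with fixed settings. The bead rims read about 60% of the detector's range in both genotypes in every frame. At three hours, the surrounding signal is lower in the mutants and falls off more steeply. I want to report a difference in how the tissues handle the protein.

A hasty endpoint comparison would wrongly blame the tissue if one group's beads had run down, as can happen after heparan sulphate is removed. Equal loading alone doesn't exclude that. Your rims, however, were unsaturated, steady and alike in both genotypes throughout, so the sources matched while the gradients formed.

Go ahead at three hours. Mask the beads, subtract blank-bead background, measure 10 µm rings on one shared intensity scale, and compare profile areas and decay slopes across explants. You can interpret the differences as tissue effects.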